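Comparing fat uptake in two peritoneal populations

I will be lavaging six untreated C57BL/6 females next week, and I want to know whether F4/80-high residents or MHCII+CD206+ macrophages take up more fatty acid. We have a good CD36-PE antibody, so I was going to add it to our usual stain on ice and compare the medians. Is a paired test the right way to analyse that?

Best answer: Most people would read brighter CD36 as greater uptake, and with these two populations that picks the wrong one. In naive mouse peritoneum, the MHCII+CD206+ cells have less CD36 on their surface than the residents, yet they take up more fluorescent fatty acid ex vivo. They may keep CD36 inside, or take up the dye by another route. Either way, you need to measure the uptake itself.

Wash a million cells from each mouse in warm RPMI. Incubate them for 20 minutes at 37 °C in 200 µl RPMI with 0.5 mM BSA and 5 µM BODIPY C16, and run a matching tube without the dye. Wash twice in cold PBS with 2% FBS and 2 mM BSA. Stain for viability, F4/80, MHCII and CD206, and go straight to the cytometer.

For each population, subtract its own no-dye median from its BODIPY median, since the two can differ in autofluorescence. Pairing by mouse is right, so run your paired test on those corrected BODIPY values and rank the populations by them.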